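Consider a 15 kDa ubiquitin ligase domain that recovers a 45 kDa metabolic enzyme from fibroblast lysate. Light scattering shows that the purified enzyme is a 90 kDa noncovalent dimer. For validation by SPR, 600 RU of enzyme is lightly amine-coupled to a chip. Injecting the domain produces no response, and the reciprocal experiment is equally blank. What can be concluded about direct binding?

Pull-downs sample whichever forms lysate contains, including monomers, whereas both SPR runs sampled dimers. A site between subunits would therefore produce exactly these observations.

SPR response tracks mass, so splitting singly tethered dimers should leave 600/2 = 300 RU. Accordingly, apply 30–60 second pulses of 10 mM glycine, descending from pH 3 toward 2, until the baseline in running buffer plateaus there. Then reinject the domain, for which one site per subunit predicts Rmax = 300 × 15/45 = 100 RU. Rejection requires a blank after halving. Empirical support is narrow, so test positives against unrelated acid-treated protein.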